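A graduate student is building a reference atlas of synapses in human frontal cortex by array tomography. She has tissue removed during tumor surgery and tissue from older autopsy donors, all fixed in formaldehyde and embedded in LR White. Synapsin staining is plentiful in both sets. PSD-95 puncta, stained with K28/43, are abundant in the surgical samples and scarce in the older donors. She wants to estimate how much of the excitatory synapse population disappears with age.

Question 1. Can these images give her that estimate, and what should she change first?

They cannot. K28/43 performs well in surgical and mouse cortex but yields almost no specific signal in autopsy cortex embedded the same way. Clones from the same immunization still reveal synapses, so the target has not vanished. Postmortem masking or alteration of one epitope is a possible, untested cause. She should screen those siblings on her autopsy material, starting with K28/77, followed by K28/74, K28/37 and archived clones if needed. Protocol changes come later, as lighter fixation risks other targets and stripping resin degrades ultrastructure.

Question 2. How should she carry out the screen?

Only if she has dozens of candidates does she need a preliminary round. For that, she transfects about half the cells in a COS-1 culture with PSD-95 plus a marker, and three days later pellets, fixes and embeds them like her cortex. She stains 400 nm sections in 96-well plates, rates selective staining of marked cells from 0 to 4, and retains clones reaching 2.

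Cells do not mimic postmortem change, so the essential test is titration on serial 70 nm sections from several of her donors. She co-stains for synapsin and with an independent PSD-95 antibody, and excludes autofluorescent lipofuscin. Convincing puncta generally extend through two or more sections, lie next to synapsin, and are absent from nuclei and inhibitory synapses.

Question 3. How does she pick a clone, and what may she conclude?

With synapses defined by the reference marker, she weighs both sensitivity, the synapses detected per unit volume, and specificity, the synapses detected divided by that clone's total puncta. She restains both cohorts with her choice and checks any remaining decline with a second clone. Caution is still needed, because the autopsy evidence is scant and qualitative. It offers no factor for rescuing her original counts, and no assurance that working clones reach surgical densities.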